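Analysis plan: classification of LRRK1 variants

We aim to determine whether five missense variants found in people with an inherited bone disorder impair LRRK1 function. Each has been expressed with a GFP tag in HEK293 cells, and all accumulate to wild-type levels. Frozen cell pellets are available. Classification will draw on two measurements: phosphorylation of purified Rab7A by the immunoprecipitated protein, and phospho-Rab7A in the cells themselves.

An on-bead signal arises from kinase that has passed through lysis, capture and washing, so it reflects handling as well as genotype. After 1% Triton X-100, LRRK1 is recovered well but works poorly. This could push wild type toward background and obscure partial defects.

**Sample allocation.** Pellets for enzyme assays will be lysed in 0.3% CHAPS, with Triton excluded from all washes. Like the costlier 1% digitonin, CHAPS leaves activity closer to the recombinant level. Pellets for cellular blots will receive Triton, because the milder detergents release roughly half as much total and phosphorylated Rab7A. Raw intensities will never be compared between detergents.

**Qualification.** Support for the detergent effect is thin. We will first assay wild type from matched CHAPS and Triton lysates beside recombinant LRRK1. Good recovery with activity far below that reference will prompt a buffer review before any variant is scored.

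**Endpoint.** We will calculate (phospho-Rab7A / total Rab7A) / LRRK1 signal, subtract the kinase-inactive value, and express each variant relative to wild type processed alongside it.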